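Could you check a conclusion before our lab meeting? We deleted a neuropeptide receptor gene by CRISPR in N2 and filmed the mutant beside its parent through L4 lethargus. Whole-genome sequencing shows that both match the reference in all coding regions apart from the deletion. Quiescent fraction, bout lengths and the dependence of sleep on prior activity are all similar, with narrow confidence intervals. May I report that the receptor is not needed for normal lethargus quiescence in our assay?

Yes, report the negative result, giving the estimated differences, their confidence intervals and your recording conditions. Normal sleep totals mislead when a strain carries an additional variant that hides a deficit. That happens with stock-center ceh-17(np1), which carries fln-2(ot611) and shows reduced quiescence only after outcrossing. Your deletion was made in the very strain used as its control, and sequencing already excludes ot611 and other coding differences. Further backcrossing is therefore unnecessary. Go ahead with the direct comparison, treating each animal as a replicate, and limit the claim to lethargus.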